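When a qualifying rule demands something that only some true cases possess, its mistakes all fall on the others. Because rejects are seldom examined, the rule goes on looking sound.

Consider assigning proteins to a membrane complex. It seems rigorous to require that capturing either partner brings down the other. However, true subunits often succeed in just one direction, possibly because tags are hidden or the complex separates during capture. Checking whether they travel together on a native gel helps to recover them.

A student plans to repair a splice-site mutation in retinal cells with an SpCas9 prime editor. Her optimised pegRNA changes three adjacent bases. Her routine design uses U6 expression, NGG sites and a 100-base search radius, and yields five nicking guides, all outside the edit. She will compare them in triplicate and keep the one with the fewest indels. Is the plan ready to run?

Her comparison begins after an untested elimination, and no amount of replication restores a candidate removed for being atypical. The NGG requirement corresponds to two-way capture, and guides at weaker PAMs to the one-way partners. Her five survivors can all nick before editing, allowing simultaneous nicks on both strands. Even the winner may therefore overstate the indels that she must accept.

She should first look for PE3b guides, which match the edited sequence, at NAG as well as NGG. SpCas9 recognises NAG poorly, but sometimes well enough for a useful second nick. She should scan the strand opposite the pegRNA protospacer, favouring newly created PAMs or edits within about ten bases of the PAM. Since little is known about how often NAG succeeds, these need sequencing beside her five and both untreated and pegRNA-only controls. Fewest indels alone could reward an inactive guide, so she should choose the best correction-to-indel ratio among acceptably clean guides that outperform the pegRNA alone.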